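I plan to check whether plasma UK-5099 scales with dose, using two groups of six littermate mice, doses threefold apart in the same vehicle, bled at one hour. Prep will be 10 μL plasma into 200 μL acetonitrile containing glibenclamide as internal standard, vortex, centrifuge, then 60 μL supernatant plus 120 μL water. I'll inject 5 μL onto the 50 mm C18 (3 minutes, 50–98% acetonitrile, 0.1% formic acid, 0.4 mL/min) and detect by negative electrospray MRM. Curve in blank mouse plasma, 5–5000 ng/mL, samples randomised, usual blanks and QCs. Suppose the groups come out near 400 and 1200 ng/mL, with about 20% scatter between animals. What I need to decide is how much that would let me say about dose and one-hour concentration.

I'll start with what reaches the instrument. Precipitation dilutes the plasma 21-fold and the water another threefold, making 63-fold overall. The two groups become about 6 and 19 ng/mL in the vial, or roughly 30 and 95 pg injected. Those amounts are unlikely to saturate anything, and both sit well inside the curve. The extract is about 32% acetonitrile, weaker than the starting mobile phase, so the injection should behave well.

I do wonder about ion suppression, since precipitation leaves salts and phospholipids behind and glibenclamide may not elute with UK-5099. But each injection carries only about 0.08 μL of plasma. Assuming a 2.1 mm column, salts pass through in roughly 0.3 minutes, ahead of these fairly lipophilic acids. Phospholipids could overlap, but the plasma calibrators experience much the same effect, and randomisation spreads any buildup across both groups. To make a true twofold difference look threefold, I would need a 50% difference in relative response between groups. That is implausible for littermates given the same vehicle, at this dilution and with acceptable QCs.

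The larger limit is how tightly twelve animals define the ratio. With 20% scatter and six per group, each mean has a standard error of about 8%, and their ratio about 12%. That gives a rough 95% interval of 2.3 to 3.9 around the observed 3.0, enough to exclude a plateau or a grossly disproportionate rise, though not a departure of 20% or so.

I would say that tripling the dose approximately tripled total plasma UK-5099 at one hour, consistent with dose proportionality between these two doses, and quote that interval. I would keep the claim to that time and dose range, since one sampling time does not establish proportional AUC, peak concentration or unchanged clearance.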